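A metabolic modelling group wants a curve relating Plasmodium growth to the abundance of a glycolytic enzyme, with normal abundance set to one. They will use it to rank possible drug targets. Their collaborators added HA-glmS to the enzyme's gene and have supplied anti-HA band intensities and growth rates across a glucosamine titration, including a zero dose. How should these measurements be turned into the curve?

The horizontal axis needs parental units, because inserting the cassette can itself shift expression. If the parent contains P, the untreated edited line contains B × P. Dose d leaves a fraction r(d) of that, so dividing by P gives W(d) = B × r(d).

Anti-HA supplies only r(d). Measure B as untreated edited / untreated parent, using targeted mass spectrometry on stage-matched samples. Plot growth, relative to the parent at the same dose, against W(d), after checking that glucosamine leaves the parent unaffected. Assuming B = 1 when it is two would halve every abundance, including the inferred growth threshold.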